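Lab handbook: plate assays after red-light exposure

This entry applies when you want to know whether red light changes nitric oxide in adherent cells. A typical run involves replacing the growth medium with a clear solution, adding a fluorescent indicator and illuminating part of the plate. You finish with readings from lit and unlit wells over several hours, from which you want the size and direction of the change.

1. **Include 8 mM sodium pyruvate by default.** Add it to DPBS with 5 µM DAF-FM diacetate and expose at 37°C. Pyruvate supports a modest light-induced increase, whereas bare saline can abolish it and succinate can invert it.
2. **Pilot pyruvate, no substrate and your preferred fuel together.** Fuels are not interchangeable, and glucose and arginine are unverified substitutes. This guidance comes from one cell line, wavelength and dye, so check your own cells.
3. **Cover shams with foil for every buffer.** Fuel can shift the baseline severalfold, so only matching wells on the same plate are comparable.
4. **Record raw values and 100 × (exposed − sham)/sham.** Small denominators exaggerate percentages.
5. **Read immediately and repeatedly.** The signal accumulates, so rates come from slopes.
6. **Include a nitric oxide scavenger and illuminated cell-free dye.** These reveal nonspecific fluorescence.
7. **If shams are dim and the response is flat or negative, retest with pyruvate first.** Extra light may not compensate for missing fuel. Afterward, vary dose at fixed irradiance, since irradiance alters the yield per joule.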